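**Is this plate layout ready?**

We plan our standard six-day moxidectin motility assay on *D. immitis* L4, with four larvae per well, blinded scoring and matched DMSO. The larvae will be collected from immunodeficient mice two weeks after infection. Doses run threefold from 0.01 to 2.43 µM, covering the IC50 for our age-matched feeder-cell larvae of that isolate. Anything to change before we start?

**Best answer**

Your subjects will have grown up differently from those that set your range. Artificial rearing can alter development so that an organism buckles under treatment it would normally survive. Wheat breeders meet this when field-resistant lines catch the fungal disease bunt indoors, probably owing to long artificial chilling.

Here the feeder-cell larvae are the deceptively sensitive ones. Your entire series sits below the mouse-reared IC50, so you would spend the harvest without locating it.

Cultured L4 keep moving but reach only about half the normal length, and frailty is the likely reason their IC50 is near 0.3 µM rather than 50–65 µM. Reach two to three logs above the cultured value. Keep one dose at 0.3 µM and move the others to 3, 10, 30, 60 and 100 µM. Moxidectin dissolves poorly, so check for precipitate in complete medium, rematch the DMSO and report concentrations as nominal.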